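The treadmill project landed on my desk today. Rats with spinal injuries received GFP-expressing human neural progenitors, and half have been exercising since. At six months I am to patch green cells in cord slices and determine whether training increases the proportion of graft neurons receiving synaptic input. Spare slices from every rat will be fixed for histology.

A recording set gathered by fluorescence contains only cells that kept their reporter on, and differentiating neurons sometimes silence it. If training speeds maturation and maturation dims GFP, the best responders would drop out of my sample, hiding a benefit. That link is plausible but weakly documented, so I'll test it.

My priority is the visible fraction, f, in every rat. I'll choose cells stained for both human nuclear antigen and NeuN while blind to GFP, then grade their unamplified signal using a threshold matched to the rig. Adding DCX will tell me whether younger cells are easier to see.

The quantity we want is f × v + (1 − f) × u, with v and u the proportions receiving input among visible and invisible neurons. Letting u run from zero to one shows whether unseen cells could overturn the group comparison. If they could, I'll need dye-filled recordings from dark cells, confirmed as human neurons. Without those, I can only report how GFP-positive neurons differ between groups.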